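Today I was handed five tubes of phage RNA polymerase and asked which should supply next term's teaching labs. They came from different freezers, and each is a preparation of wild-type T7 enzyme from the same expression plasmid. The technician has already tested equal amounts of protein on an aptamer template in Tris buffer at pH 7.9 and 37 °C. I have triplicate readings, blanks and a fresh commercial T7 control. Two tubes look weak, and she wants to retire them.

Is there any reason to think the assay was unfair to those two? There would be if these were unfamiliar polymerases pulled from phage genomes. Some of those favor pH 6.5 strongly enough to look poor in the standard recipe, and I would test them there before throwing anything away.

But all five tubes contain wild-type T7. They are the same protein with the same pH preference, and this buffer is well established for it. A weak tube points to something ordinary, such as activity lost in storage or RNase contamination. I have no reason to add acidic reactions.

I will use the readings I already have. For each tube, I will average the triplicates, take off the blank and divide by the commercial control corrected in the same way. Then I will transcribe the class template with the strongest preparation and look for a clean band of the expected size on a denaturing gel. If it passes and we have enough for the term, the technician can retire the weak tubes.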